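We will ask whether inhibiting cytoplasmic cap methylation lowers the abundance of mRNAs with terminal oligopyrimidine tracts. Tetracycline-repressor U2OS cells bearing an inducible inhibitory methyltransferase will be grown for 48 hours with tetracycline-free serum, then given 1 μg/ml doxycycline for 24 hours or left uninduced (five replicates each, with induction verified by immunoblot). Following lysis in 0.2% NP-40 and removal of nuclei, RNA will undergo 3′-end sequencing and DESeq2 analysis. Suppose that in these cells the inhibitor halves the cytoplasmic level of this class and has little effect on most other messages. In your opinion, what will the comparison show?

Sequencing from the 3′ end gives roughly one tag per polyadenylated molecule, and mild NP-40 lysis with removal of nuclei makes those counts a measure of cytoplasmic abundance. Terminal oligopyrimidine (TOP) mRNAs are abundant, so halving them will slightly inflate every other message's share of reads. This should not distort the comparison, because DESeq2 scales libraries by the median ratio across genes, which is set by the unchanged majority.

The induced cells should therefore show a coordinated fall in TOP mRNAs, chiefly those encoding ribosomal proteins and translation factors, with log2 fold changes near −1 while most other messages stay near zero. With high counts and five replicates, most of the class should be clearly significant.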